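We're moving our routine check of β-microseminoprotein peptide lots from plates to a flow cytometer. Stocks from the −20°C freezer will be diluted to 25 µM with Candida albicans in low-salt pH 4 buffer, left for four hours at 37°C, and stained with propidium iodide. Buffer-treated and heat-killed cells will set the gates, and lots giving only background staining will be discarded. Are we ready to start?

Your controls establish that the instrument can see dead cells, but they can't tell you why a stored reagent does nothing. Sometimes the reagent is whole and is merely held inactive by a contaminant attached to it. That happens before detection, so changing instruments won't get round it.

In colony assays, stored lots of these peptides can fail even at pH 4 without added calcium, probably because trace calcium is bound to them already. I would expect such a lot to give background staining too, and your rule would throw it out. On plates, EDTA brings killing back. How well the dye reports that recovery is something you'll need to check.

Add a tube for each lot in which 25 µM peptide is premixed with 25 µM EDTA. Read it against cells given 25 µM EDTA alone, because the chelator could affect survival or staining by itself. Include known active peptide with EDTA, and plate portions of every tube during the first runs. A real rescue should raise the stained fraction and lower the colony count together.

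Keep rescued lots, marked as needing EDTA. Discard only those that fail repeatedly, including at 50 µM EDTA, when the active peptide kills and the matched EDTA-only cells stay healthy.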